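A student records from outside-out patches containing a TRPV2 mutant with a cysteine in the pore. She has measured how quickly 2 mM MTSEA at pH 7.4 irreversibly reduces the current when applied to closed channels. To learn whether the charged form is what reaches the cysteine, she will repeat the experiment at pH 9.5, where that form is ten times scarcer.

**If the charged form reacts, must modification slow tenfold?**

No. Millimolar reagent can nearly saturate the rate, apparently because the cysteine is exposed slowly. Provisionally expect about twofold slowing, though evidence is limited to one site.

**Won't extra thiolate speed things up?**

It need not, because faster chemistry helps little while exposure is limiting.

**How should she identify the reacting form?**

She should test 2 and 0.1 mM at each pH, then fit τ = τmin(1 + K/C), with a free intercept, using each form's concentration as C. The form placing every time constant on one rising line against 1/C is favored.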